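Weighing out a protein is meant to tell you its dose. With the arginine-rich histone sold from calf thymus, traditionally called H3, it can mislead you badly. Other histones come through the purification and may dominate the powder, so you add far less H3 than you think.

The balance is accurate, but it counts everything present, and the mistake lies in assigning it all to one component.

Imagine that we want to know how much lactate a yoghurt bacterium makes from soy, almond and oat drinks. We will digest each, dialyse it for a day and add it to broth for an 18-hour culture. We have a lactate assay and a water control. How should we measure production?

Our assay is just as indifferent to origins as that balance. New lactate is our H3, and any lactate coming through from the drink is the accompanying protein. Dialysed foods can carry acids into stool fermentations, so suspect it here too. Comparing final values with water would then exaggerate production, perhaps crowning the wrong drink.

Give each drink its own starting measurement. Sample every tube immediately after inoculation, spin out the cells and freeze the liquid. Any initial excess over the control will reveal the size of the problem. At 18 hours, calculate each tube's rise from its own start, and take away the control's rise.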